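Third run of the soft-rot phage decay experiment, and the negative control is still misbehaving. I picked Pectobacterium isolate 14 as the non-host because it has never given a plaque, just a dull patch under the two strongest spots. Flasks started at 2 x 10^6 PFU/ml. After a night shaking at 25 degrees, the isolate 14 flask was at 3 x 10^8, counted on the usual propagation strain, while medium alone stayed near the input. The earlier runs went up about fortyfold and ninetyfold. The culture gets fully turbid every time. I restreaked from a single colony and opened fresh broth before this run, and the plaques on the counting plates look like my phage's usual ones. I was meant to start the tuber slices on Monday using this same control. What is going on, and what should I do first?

Isolate 14 is most likely a poor host rather than a non-host. Three increases of 40 to 150-fold, with medium alone flat, mean the phage is replicating. Plaques require efficient repeated rounds of infection, so slow adsorption, a small burst or a susceptible minority of cells can give dull patches on agar yet amplify phage in a turbid flask. Restreaking would not remove a minority that keeps arising by phase variation.

First, take the phage from the latest flask, filter it, and titrate it beside the original stock on both isolate 14 and the propagation strain. If it now plaques well on 14, you have probably selected a host-range mutant or phage modified to escape restriction. Passing it once through the propagation strain separates these, because modification is lost while a mutation persists. If it still gives only dull patches, inefficient growth or a susceptible subpopulation is the best explanation. Testing about ten separate colonies of 14 in broth may reveal differences in susceptibility.

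On the same day, set up isolate 14 without added phage and plate its filtrate on the propagation strain. This checks the less likely possibility that it releases a phage of its own. Also spot filtered phage stock if you have been using unfiltered lysate, since surviving propagation cells could be carried into the flasks.

Don't use 14 as the negative control on Monday. Screen three or four other isolates now, ideally including a more distant species, under your exact flask conditions, with titres at zero and 24 hours. Choose one that gives neither a rise nor a sharp early drop, since adsorption would look like decay.

If none is ready, go ahead with phage on uninoculated slices, alongside bacteria-only and buffer-only slices. That measures decay on tuber, although the effect of non-host bacteria and rotting tissue will need a later run. Keep the three existing runs as evidence that plaquing underestimates this phage's host range.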